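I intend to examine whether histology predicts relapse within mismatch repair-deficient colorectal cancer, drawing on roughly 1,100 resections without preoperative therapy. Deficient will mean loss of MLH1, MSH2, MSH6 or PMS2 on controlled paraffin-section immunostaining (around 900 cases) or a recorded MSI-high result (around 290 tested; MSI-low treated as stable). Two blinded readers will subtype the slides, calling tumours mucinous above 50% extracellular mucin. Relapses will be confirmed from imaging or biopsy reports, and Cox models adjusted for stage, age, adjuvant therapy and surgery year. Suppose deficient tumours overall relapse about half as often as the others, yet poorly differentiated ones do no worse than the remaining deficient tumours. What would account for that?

I follow a tumour from resection to its entry in the model. First it receives a mismatch repair label. Failed staining could make a proficient tumour look deficient, but controlled immunostaining limits that, and MSI-high results identify largely the same biology. Stray proficient, poorly differentiated cancers would also tend to worsen that subgroup's outcome, so they would not explain this pattern.

Next it receives a grade, which mostly records how little gland formation remains. In proficient cancers, losing glands usually accompanies aggressive invasion. Deficient cancers, however, often grow as solid or medullary sheets with pushing borders and abundant lymphocytes. The grade captures the missing glands and leaves out the immune response.

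Finally it becomes a relapse or a censored observation. If roughly 15% are deficient, I have about 165 tumours and perhaps 15 to 25 relapses. That could conceal a moderate grade effect, so the confidence interval will limit how firmly I can claim equivalence, although it gives me no reason to suspect the pattern is an artefact.

My likeliest explanation is therefore biological. Mismatch repair failure generates frameshift neoantigens, which attract cytotoxic T cells and restrain metastatic spread, accounting for the roughly halved relapse rate. Poorly differentiated deficient tumours share that protection, and many are medullary-type cancers that look high grade but behave comparatively well. Conventional grade thus loses much of its prognostic meaning in this group. I would have the readers record medullary features and infiltrating lymphocytes, expecting both to be enriched among the poorly differentiated cases that do not relapse.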